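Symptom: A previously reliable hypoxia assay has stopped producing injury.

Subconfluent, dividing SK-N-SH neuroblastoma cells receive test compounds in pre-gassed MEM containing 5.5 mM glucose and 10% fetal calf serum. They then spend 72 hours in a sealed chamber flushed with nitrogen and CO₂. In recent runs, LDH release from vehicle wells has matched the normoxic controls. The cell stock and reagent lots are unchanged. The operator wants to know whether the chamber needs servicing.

Likely cause: Oxygen is reaching the cells.

Weak injury can also arise when neuroblastoma cells are deprived of serum, which seems to lower their ATP spending on translation. These cultures are dividing in full serum, so that explanation does not apply. Leave the medium as it is and inspect the equipment.

Action:

1. Log oxygen inside the closed chamber for an entire run. A high initial value suggests inadequate flushing, while a continuing rise suggests a leak.
2. Examine the gasket, clamp, ports and tubing, and replace worn parts.
3. Verify that the cylinder supplies 95% N₂/5% CO₂.
4. Equilibrate the complete medium for about 15 hours, and minimise its time in air.
5. Repeat vehicle-only exposures for 24, 48 and 72 hours beside normoxic controls. Calculate percent release as 100 × (sample − blank)/(maximum − blank), using cell-free medium and condition-matched Triton lysates.

Resume testing when clear, submaximal damage returns.

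Note: Serum dependence is documented for only one line, and reports from other cells conflict. Compare wells with and without serum before any future change of medium.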